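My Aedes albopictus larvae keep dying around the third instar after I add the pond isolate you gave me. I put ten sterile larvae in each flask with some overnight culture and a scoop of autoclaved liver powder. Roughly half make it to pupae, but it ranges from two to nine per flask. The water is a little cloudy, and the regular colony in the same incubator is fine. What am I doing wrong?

My best bet is too much food and bacteria, which can deplete oxygen and foul the water as larvae grow. Scoops and unmeasured culture would also explain the variation, though slight cloudiness alone is normal. I'd consider these causes in order:

1. The flasks are overloaded. Wash the cells to remove spent broth and start at about a million per ml. Feed from a sterile slurry, roughly 0.2 mg per larva daily at first, rising to 0.5 to 1 mg from third instar. Keep the water about 2 cm deep under a breathable cap.
2. The diet is inadequate. Autoclaving destroys some vitamins, and a single isolate may not replace them. Suspect this if larvae stall before dying. Try three parts liver powder to two parts yeast, and keep flasks dark to protect riboflavin.
3. The isolate is harmful or a poor partner. Lowering the dose may help, but you may need another strain alongside it.

To separate these, run four flasks each of your current method, measured food with washed isolate, the same with yeast, and measured food with E. coli K-12. Recovery with measuring points to overload, recovery only with yeast to diet, and recovery only with E. coli to the isolate. Also streak water from a failing flask, and restart from frozen stock if you see mixed colonies.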